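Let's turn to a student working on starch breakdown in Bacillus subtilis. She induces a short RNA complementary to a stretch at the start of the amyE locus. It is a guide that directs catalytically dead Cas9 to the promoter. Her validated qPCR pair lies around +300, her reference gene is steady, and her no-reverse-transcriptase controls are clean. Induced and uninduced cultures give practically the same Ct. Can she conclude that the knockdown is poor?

You may remember a case where we would hesitate. When an antisense RNA pairs with a message, the signal can vanish at the paired site while downstream RNA survives. Findings on that are mixed, so in such an experiment you check by comparing a downstream amplicon with one straddling the boundary of the targeted region.

But what does her RNA bind? It takes dead Cas9 to promoter DNA. Repression there stops transcripts from being started, so the beginning and the middle of the message decline together. There is no antisense duplex on the message to leave a surviving tail, and her primers at +300 are suitable.

She should therefore do the ordinary calculation. Subtract the reference Ct from the amyE Ct in each culture, then subtract the uninduced difference from the induced one. The fraction remaining is 2^(−ΔΔCt), which here is close to one. If replicates agree, induction has achieved little. She should compare a no-guide strain to exclude leaky repression, confirm dCas9 expression, and then try another guide.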